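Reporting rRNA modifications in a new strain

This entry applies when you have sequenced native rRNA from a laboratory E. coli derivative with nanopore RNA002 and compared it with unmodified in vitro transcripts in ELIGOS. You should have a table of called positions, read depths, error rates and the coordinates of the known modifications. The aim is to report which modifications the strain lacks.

1. Establish which individual sites are called in the identically processed parent, because neither the annotation nor the chemical class tells you what is detectable. Normally 23S m6A2030 appears, whereas m6A1618, the three m5C sites and m4Cm1402 do not. Labs differ in their findings, so verify this yourself.

2. Tune cutoffs on known parental sites so that they suit your data. Begin at an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less.

3. Scan about five nucleotides each way, since modifications disturb neighbouring basecalls.

4. Record an absence as undetermined if coverage is poor or the parent shares it, because a modification could be present unseen. Otherwise, record a candidate. At A2030, suspect reduced RlmJ methylation.

5. Check error rates to exclude cutoff artefacts. Transcript-like rates support loss, intermediate rates suggest reduction, and parent-like rates suggest an artefact.

6. Examine the responsible gene and promoter, and confirm by SELECT or oligonucleotide mass spectrometry, because basecalling errors are indirect evidence.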